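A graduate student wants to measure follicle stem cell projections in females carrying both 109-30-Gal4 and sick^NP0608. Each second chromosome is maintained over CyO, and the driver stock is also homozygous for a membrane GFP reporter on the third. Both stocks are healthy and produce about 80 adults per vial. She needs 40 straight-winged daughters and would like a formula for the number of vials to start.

The formula follows from which zygotes form and which survive.

Each parent passes CyO to half its offspring. A quarter of the zygotes are therefore CyO/CyO and die, half carry one CyO and become curly adults, and a quarter carry driver over mutant. If that last class has viability v relative to its curly siblings, its share of adults is

f = (v/4)/(1/2 + v/4) = v/(2 + v).

A vial of A adults yields Af/2 suitable females, so collecting N takes 2N/(Af) vials on average. Treating the driver as harmless sets v = 1 and gives three vials.

However, 109-30-Gal4 is an insertion in *sickie* (*sick*), and it fails to complement the lethal allele sick^NP0608. Both parents are thus *sick* heterozygotes. With v near zero, f is near zero too, and no practical number of vials will supply 40 females.

The work should therefore proceed in this order.

1. Identify the host gene before calculating. Here it is known. For an unmapped driver, use splinkerette PCR: cut genomic DNA with BstYI, ligate adaptors, run two nested PCR rounds, and sequence the flank.
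2. Confirm any new assignment by testing complementation with a lethal allele and comparing expression with an independent Gal4 insertion in that gene.
3. Pilot uncertain combinations. The evidence here covers one allele and does not exclude rare survivors. With full viability, the chance that n adults are all curly is (2/3)^n. Finding no straight wings limits f to about 3/n at 95% confidence.
4. Scale up only a class that survives, using its observed f.
5. Otherwise, change the design. This student should drive *sick* RNAi and membrane GFP with 109-30-Gal4, restricting knockdown with temperature-sensitive Gal80 or marked clones.

Her controls must carry the driver too, because it already impairs one copy of *sick*, and knocking down that gene shortens the projections she will measure.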